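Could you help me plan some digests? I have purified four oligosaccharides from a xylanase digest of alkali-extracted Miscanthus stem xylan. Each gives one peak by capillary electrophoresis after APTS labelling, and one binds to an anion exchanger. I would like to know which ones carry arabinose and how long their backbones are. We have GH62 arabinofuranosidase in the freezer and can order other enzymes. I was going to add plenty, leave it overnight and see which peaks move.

A peak that moves will be informative, but one that stays put may still carry arabinose. GH62 can fail when the neighbouring xylose bears another arabinose or a glucuronic acid, possibly through steric hindrance. Ample enzyme and a long incubation may make no difference, whereas GH51 can remove these residues. The most useful change is therefore to order a GH51.

1. Sketch the candidates for each peak. For every side chain, note its linkage, any sugar capping it and whether either neighbouring xylose is substituted.
2. Predict a GH62 shift for isolated, uncapped arabinose. For crowded arabinose, predict no shift and little or no free sugar.
3. Split each sample into undigested, GH62 and GH51 aliquots. Give both enzymes a known substrate with isolated arabinose too, so that you can recognise an inactive stock.
4. Read the digests together. A shift with both suggests isolated arabinose, and a shift with GH51 alone suggests crowded arabinose. If neither works, arabinose may be absent or capped. Try a GH3 xylosidase known to remove xylose caps, although crowding might block that too.
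5. Test the acidic sample with GH115 glucuronidase before and after GH51. Adjacent decorations can protect each other, so initial resistance does not exclude glucuronic acid.
6. Judge every shift against the undigested aliquot, since branched molecules do not migrate by sugar count. Assign backbone length only when the fully debranched product matches a linear standard.
7. Establish positions and linkages by tandem mass spectrometry or NMR.

The evidence for this pattern is qualitative and covers very few enzymes, and results from other labs are mixed. Check your pair first on known isolated and adjacent substitutions. Do not assume the same rules for doubly substituted xyloses.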